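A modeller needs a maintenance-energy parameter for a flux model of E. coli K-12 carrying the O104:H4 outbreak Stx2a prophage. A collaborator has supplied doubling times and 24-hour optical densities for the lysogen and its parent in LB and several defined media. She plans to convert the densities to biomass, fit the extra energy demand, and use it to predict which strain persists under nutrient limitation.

If a culture peaks at P and loses fraction L, its endpoint is F = P(1 − L). Fitting F therefore charges lysis to metabolism. Recover L = 1 − F/P from full curves.

In inducer-free LB, this lysogen can grow normally, then crash early in stationary phase to roughly 10-30% of parental final OD.

Induction multiplies phage DNA, and each doubling lowers Ct by one. With ΔCt = Ct(phage) − Ct(chromosome), whole-culture enrichment is 2^[ΔCt(starter) − ΔCt(final)]. Check every medium, excluding endpoints where strong enrichment accompanies decline.

Evidence is limited and phage-specific: uninduced 933W lysogens can release no detectable phage.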